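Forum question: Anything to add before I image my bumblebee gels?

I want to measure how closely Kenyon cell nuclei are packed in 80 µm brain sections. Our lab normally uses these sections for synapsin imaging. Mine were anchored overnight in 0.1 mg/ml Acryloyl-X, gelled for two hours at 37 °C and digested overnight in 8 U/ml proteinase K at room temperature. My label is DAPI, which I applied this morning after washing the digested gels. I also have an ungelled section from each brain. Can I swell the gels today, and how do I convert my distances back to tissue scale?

Best answer: Yes, you can expand them today.

The gels that may need extra work are those immunostained before embedding. Gelation and digestion remove some of their fluorescence, and swelling dilutes what remains. Repeating the primary and secondary antibodies after digestion can substantially brighten them, at a cost of at least four days. Your DAPI went on after both damaging steps, and it binds DNA. You have no lost antibody signal to replace, so follow the usual procedure.

1. Stain the ungelled section from each brain with DAPI and image its Kenyon cell nuclei.
2. Expand the gels through six 15-minute water changes. DAPI can wash out, so top it up if the nuclei look faint.
3. Mount each gel so that it cannot drift or dry, and collect stacks through the cell body layer. Check that nuclei are visible throughout the depth you intend to analyze.
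4. Measure ten Kenyon cell nuclei in each gel and ten of the same type in the matching ungelled section. The expansion factor E is the mean expanded diameter divided by the mean unexpanded diameter.
5. Divide distances by that specimen's E. If you report nuclei per unit volume, multiply the density in the gel by E³.
6. Check distortion wherever you have images of the same nucleus before and after expansion. Register them with a similarity transform, then map the remaining deformation with a B-spline transform. If you have no such pairs, collect some with your next batch.

Take the most care over step 4, because expansion varies between specimens. If a gel expands 3.3-fold and you assume fourfold, your distances will be about 17% too short, and your packing density will be much too high.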